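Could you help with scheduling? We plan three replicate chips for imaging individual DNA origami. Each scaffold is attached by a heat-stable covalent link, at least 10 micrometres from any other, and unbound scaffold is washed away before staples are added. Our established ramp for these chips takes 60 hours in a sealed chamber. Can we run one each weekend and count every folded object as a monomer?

Many would worry about scaffolds detaching during heating, but your heat-stable link answers that. The long ramp is more interesting, because a step pushed beyond need can favour side products. For example, too much of a short diamine crosslinker makes certain polymers soften sooner, probably by forming useless rings. In solution, origami can fold in 1–4 hours, and the remaining warm time mainly adds multimers, probably because finished structures meet and stick.

Multimers require at least two scaffolds to come together, however. Yours are anchored beyond each other's reach, and none remain free in the liquid, so additional hours cannot join them.

Keep your established ramp and book the three weekends. Treat each chip as one replicate, and count each folded object as a single structure, just as you intended.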